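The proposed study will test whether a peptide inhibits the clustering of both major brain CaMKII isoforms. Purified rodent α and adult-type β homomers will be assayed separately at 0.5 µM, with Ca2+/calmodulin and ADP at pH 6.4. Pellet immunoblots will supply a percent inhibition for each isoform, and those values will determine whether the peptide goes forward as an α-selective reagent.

Inhibition can be calculated only from a measurable uninhibited response. At 16,000 × g, α provides one but β barely does, so the peptide could falsely appear selective. Induced β pelleting is clear at 100,000 × g.

We will therefore spin pre-cleared reactions of both isoforms, with non-induced controls, at 100,000 × g for 30 min at 4 °C. Defining D as the induced minus the control fraction pelleted, we will calculate percent inhibition as 100 × (1 − D with peptide/D with vehicle). The selectivity decision will rest on these high-speed values.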